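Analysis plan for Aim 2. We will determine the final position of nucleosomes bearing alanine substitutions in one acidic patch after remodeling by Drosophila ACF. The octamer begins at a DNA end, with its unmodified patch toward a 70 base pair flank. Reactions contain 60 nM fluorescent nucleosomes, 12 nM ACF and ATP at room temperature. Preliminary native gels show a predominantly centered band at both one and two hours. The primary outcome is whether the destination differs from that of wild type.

ACF is limiting here, and because it binds as a dimer, at most 12/(2 × 60), or one tenth, of the nucleosomes carry a pair at once. This substrate should travel through the center toward the far end, which may take days, so the early plateau will not define the outcome.

We will sample at 0, 1, 4, 16 and 60 minutes and 4, 17, 48 and 90 hours. A parallel reaction with 150 nM ACF will add 15- and 30-second points. Symmetric wild-type and no-ATP controls will run throughout. Centered, end-positioned and free DNA signals will be expressed as lane fractions.

An endpoint will require that late samples several-fold apart in time agree with each other and resemble the excess-enzyme result. Stalled reactions will be tested by adding fresh ATP or ACF to separate aliquots. If bands are still changing, we will report direction only. Histone-DNA cross-linking will identify which end is occupied.

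The expected timing has only qualitative support, so the first full run will determine whether replicates can be shorter.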